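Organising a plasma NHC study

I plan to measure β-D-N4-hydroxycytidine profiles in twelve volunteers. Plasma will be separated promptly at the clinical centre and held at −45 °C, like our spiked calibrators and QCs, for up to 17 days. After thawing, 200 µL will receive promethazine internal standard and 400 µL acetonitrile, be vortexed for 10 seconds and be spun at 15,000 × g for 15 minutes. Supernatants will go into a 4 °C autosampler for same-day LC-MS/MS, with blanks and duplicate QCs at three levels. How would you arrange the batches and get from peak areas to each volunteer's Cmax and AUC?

I first ask whether storage losses would really cancel. Calibrators and QCs ageing together could conceal degradation, and samples frozen on different days wouldn't match them exactly. Still, it would take a differential loss of roughly 10–15% to matter much, which seems unlikely with prompt separation, at most 17 days at −45 °C and chilled same-day analysis. One comparison of stored QCs against fresh calibrators would document that.

The volunteers' plasma also differs from the calibration pool, and promethazine won't track ion suppression at NHC's earlier retention time. I would confirm agreement across individual plasma lots during validation, but nothing here suggests unusual matrices.

I would keep each volunteer's whole profile in one batch, perhaps two or three volunteers per run, thawed and extracted alongside a blank, an internal-standard-only blank, calibrators and the six QCs. I would inject profiles in time order, spread the QCs throughout, and put blanks after the top calibrator and before predose samples.

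I would then regress NHC/promethazine area ratios on concentration, typically with 1/x² weighting. At least 75% of calibrators should be within 15% (20% at the lowest), and two-thirds of QCs within 15%, including one per level. After back-calculating samples and reassaying over-range ones diluted in blank plasma, Cmax is each volunteer's highest observed concentration. AUC comes from linear-up, log-down trapezoids using actual sampling times through the last quantifiable point, with unquantifiable predose values set to zero. Adding the last concentration divided by the terminal rate constant gives AUC to infinity, ideally with under 20% extrapolated.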